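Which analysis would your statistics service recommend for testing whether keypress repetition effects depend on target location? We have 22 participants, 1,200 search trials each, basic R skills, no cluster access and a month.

We would recommend a repeated-measures ANOVA crossing response (repeated or changed) with target location (repeated or changed from the previous trial). The interaction tests your question for consecutive trials, and it runs in seconds on a laptop using aov_ez in the afex package.

Code repetitions before removing any trials. Then drop the first trial of each block, errors, trials following errors, and reaction times below 200 ms or more than 2.5 standard deviations above that participant's cell mean. Calculate four means per person, checking that each rests on roughly 40 trials or more.

Report the response repetition effect at repeated and changed locations, and their difference, with 95% confidence intervals. Typically, repeating a response helps when location repeats, but the benefit shrinks or reverses when it changes. Analyse error rates too, to check for a speed-accuracy trade-off. With 22 participants, you have 80% power for a standardised paired difference of about 0.63, so interpret a null result cautiously.

Older responses may help at other locations even when the last one does not. This is uncertain, so before claiming strict location specificity, repeat the analysis for two to eight trials back. Test the changed-location benefit, averaged over those lags, against zero and against lag one.

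If you mean physical location, such as left versus right, use that as the second factor. A mixed model in lme4 is preferable if cells are sparse or you need trial-level covariates, such as distance between targets. Otherwise, a week should cover the analysis.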